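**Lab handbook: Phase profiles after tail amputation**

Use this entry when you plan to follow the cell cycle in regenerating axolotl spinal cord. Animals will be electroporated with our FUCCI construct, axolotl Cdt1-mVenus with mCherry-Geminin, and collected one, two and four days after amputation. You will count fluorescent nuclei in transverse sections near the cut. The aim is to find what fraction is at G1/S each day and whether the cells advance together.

1. **Check pilot sections with DAPI.** In culture, this reporter is double-positive at both G1/S and G2/M through mitosis. Labs disagree, and intact cord is unconfirmed. If early mitoses are mCherry-only and double-positives have near-G1 DNA, score double-positives as G1/S. Double-positive early mitoses or doubled DNA call for the steps below. Overcounting affects at most a few percent of double-positives on days one and two, but don't assume that for day four.
2. **Inject 400 μM EdU in PBS intraperitoneally at 20 μl/g** to mark recent replication. Keep animals under benzocaine-soaked towels, out of water, for 20 minutes.
3. **Harvest 24 hours later,** since G2 plus M takes about 9 hours.
4. **Prepare 10 μm cryosections** after overnight 4% paraformaldehyde at 4°C and overnight 30% sucrose. Stain with Click-iT 647 and 10 μg/ml DAPI.
5. **Count mitoses separately.** If they lack EdU, try a longer pulse.
6. **Call labeled double-positives probable G2/M,** as early S cells and daughters can also be labeled.
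7. **Multiply the double-positive fraction by its unlabeled share** to obtain G1/S. Judge synchrony from all color classes over time.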